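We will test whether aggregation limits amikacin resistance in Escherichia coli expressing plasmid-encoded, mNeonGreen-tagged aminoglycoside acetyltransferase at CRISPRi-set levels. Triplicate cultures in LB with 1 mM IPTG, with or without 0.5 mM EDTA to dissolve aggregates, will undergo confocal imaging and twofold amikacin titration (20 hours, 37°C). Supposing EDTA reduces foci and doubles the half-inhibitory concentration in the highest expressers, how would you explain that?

The best explanation is that aggregation was holding some of the enzyme in a poorly active state, and that with EDTA more of it is soluble and available to acetylate amikacin. The result would support aggregation limiting resistance in the highest expressers.

One might wonder whether EDTA simply changes the amount of enzyme per cell, but the directions do not fit. Less enzyme would give fewer foci and lower resistance. More enzyme would raise resistance but should give as many foci or more. A change in abundance alone therefore does not produce fewer foci together with higher resistance, whereas redistribution into the soluble pool produces both. The confocal images will also provide total fluorescence per cell, so abundance can be reported alongside the fraction in foci without another experiment.

EDTA's familiar effect on the envelope also works against the observed shift. Removing the magnesium and calcium that stabilise the outer membrane generally helps aminoglycosides enter, which would lower the half-inhibitory concentration.

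Because a doubling is one step of the dilution series, estimate it from curves fitted to each replicate, normalised to the matching amikacin-free culture. The CRISPRi series then provides a useful internal comparison: strains with few foci have little enzyme to release and should gain little or no resistance. A reproducible gain concentrated in the strains that lose foci, accompanied by brighter diffuse fluorescence, is the pattern this explanation predicts.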